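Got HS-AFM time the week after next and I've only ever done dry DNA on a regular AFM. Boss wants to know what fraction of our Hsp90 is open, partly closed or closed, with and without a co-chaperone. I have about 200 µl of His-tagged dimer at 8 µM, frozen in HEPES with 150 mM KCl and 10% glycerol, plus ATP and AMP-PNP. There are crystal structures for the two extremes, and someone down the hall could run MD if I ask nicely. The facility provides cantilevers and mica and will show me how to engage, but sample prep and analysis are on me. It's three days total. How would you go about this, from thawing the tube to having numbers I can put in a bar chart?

I'd image on mica, classify molecules by the gap between their N-terminal domains, and skip MD, since the crystal structures are enough to anchor that measurement.

1. Beforehand, thaw on ice, spin for 10 minutes at 15,000 g and snap-freeze 5 µl aliquots. Practise in liquid on your regular AFM if possible.

2. Simulate images of both structures in the free BioAFMviewer to set provisional class boundaries. Real Hsp90 can open wider than its crystal structure.

3. Spend day one on the surface. Dilute freshly to 5 to 10 nM in 25 mM HEPES pH 7.5, 50 mM KCl and 5 mM MgCl2. Put 2 µl on freshly cleaved mica for three minutes, then rinse without letting it dry. Aim for a few separate dimers per 200 nm field. If they skate, lower the KCl or pretreat the mica with 0.01% APTES for three minutes and rinse.

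4. Start with 80 nm scans, 100 by 100 pixels and 5 frames per second. Use 1 to 2 nm free amplitude and a setpoint near 90%, easing the force if dimers split.

5. On day two, record apo and 2 mM AMP-PNP as your open and closed-enriched controls. Closure is slow, so preincubate at micromolar concentration for an hour (30 °C for yeast, 37 °C for human, which closes less readily). Then image with 2 mM ATP, with and without co-chaperone. Premix above the Kd and dilute just before deposition, since complexes dissociate.

6. On day three, repeat in reverse order, aiming for 100 molecules across three depositions per main condition. Take many short movies.

7. Flatten frames in NanoLocz or Gwyddion and measure the gaps blind to condition. Count unreadable molecules separately, and note which have visible co-chaperone.

8. Plot mean fractions, weighting molecules equally and showing each deposition as a dot. Keep the gap histogram alongside, because "partly closed" may be a slice of a continuum.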